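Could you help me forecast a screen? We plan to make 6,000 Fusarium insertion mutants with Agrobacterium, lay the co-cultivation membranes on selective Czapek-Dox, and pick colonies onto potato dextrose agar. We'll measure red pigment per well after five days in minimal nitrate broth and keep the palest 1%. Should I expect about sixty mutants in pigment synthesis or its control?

Possibly fewer. Your supposedly unsupplemented selection includes living material that makes nutrients. When a system provides something for itself, withholding it seems harmless. Protein chemists see the pattern when an engineered protein acts locked in shape without their crosslinker, probably because its cysteines have bonded unaided.

On your membranes, untransformed hyphae and bacteria may feed deficient mutants. Potato dextrose would keep these alive until they starve in your broth, look pale and inflate your count. If they formed just 0.1% of the collection and all scored, they would be six of your sixty. Their real frequency has to be measured.

Minimal selection can recover strains unable to grow on that medium alone, so keep auxotrophy open. Single-spore each hit on rich medium and check for bacteria. Spot equal numbers of washed spores separately on rich, antibiotic-free Czapek-Dox and screening media, and compare with the parent after a week. Give those needing rich medium pooled, then single, nutrients, and see whether biomass and pigment recover together.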